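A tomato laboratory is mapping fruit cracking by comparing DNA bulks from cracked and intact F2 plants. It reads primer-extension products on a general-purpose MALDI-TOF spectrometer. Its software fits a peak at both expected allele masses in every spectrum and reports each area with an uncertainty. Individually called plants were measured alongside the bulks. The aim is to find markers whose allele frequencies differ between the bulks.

A fitted area contains real product plus whatever baseline the fit captures. An AA plant therefore gives (S, e) instead of (S, 0). On the scale p = atan2(y, x)/(π/2), in radians, S = 12 and e = 1.5 give 0.08 instead of zero. Because e/S varies, raw homozygotes smear inward.

If the reported uncertainty is comparable to e, subtracting it removes most of the false peak. A heterozygote loses a little from two substantial peaks, so its angle barely changes. Hence use x = area_A − uncertainty_A and y = area_B − uncertainty_B for every sample. Discard weak totals, choosing the cutoff from failed spectra, zero remaining negatives, and calculate p.

Any surviving background still displaces the endpoints, which a heterozygote correction cannot restore. Three anchors are therefore needed. Map each marker's AA, AB and BB means to 0, 0.5 and 1, interpolate the bulks linearly, and clamp outside.

The benefit is unproven on this instrument, so plot clusters with and without subtraction, and check that weak real peaks survive.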